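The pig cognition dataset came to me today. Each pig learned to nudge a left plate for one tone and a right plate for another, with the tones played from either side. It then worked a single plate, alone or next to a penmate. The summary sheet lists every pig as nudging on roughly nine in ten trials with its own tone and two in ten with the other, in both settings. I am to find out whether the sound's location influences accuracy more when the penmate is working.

The routine is to compare compatible-minus-incompatible accuracy across settings, and its weakness is that a difference hides the scores behind it. An animal with only two-choice training may hit its remaining plate whatever it hears. On balanced trials that yields 50% minus 50%, and the solo zero says nothing about partners. I would then have to teach withholding and test again, knowing that the effect might turn up alone. Reports from different groups conflict, so this needs checking in each dataset.

Here the summary sheet answers it. The go rate is about 0.9 and the no-go rate about 0.2, for every pig and during the tests themselves. With equally frequent tones, that would give an accuracy of (0.9 + 1 − 0.2)/2 = 0.85. These pigs hold back selectively, and a solo effect had room to show.

I will therefore fit the usual binomial mixed model, with compatibility, setting and their interaction, plus random effects for pig. I will report both effects and the interaction with intervals. If the penmate increases the effect, I will say so, noting that a nonsocial control would be needed to separate co-representation from spatial referencing.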